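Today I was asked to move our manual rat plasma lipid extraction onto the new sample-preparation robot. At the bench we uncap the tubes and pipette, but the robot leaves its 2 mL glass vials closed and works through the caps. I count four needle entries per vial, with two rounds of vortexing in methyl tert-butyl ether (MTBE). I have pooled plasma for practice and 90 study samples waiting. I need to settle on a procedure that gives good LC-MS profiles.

My habit would be to grab PTFE/silicone septa because they reseal, but their inert face will not survive this treatment. Once it fractures, each vortex bathes silicone in MTBE, and I get polysiloxanes that may swamp weak lipids. Pre-slit versions probably expose it from the start.

So I will use bare PTFE discs, expecting something like a hundredfold drop in those peaks. That means swapping our blunt needle, which could core them, for a conical side-port one (style 5). Open holes are manageable if I work quickly, queue vials at 4°C, and put labeled standards in first.

I will make 25 µL of plasma up to 800 µL in 50% methanol. After mixing with 750 µL of MTBE and spinning, I will take about 520 µL. A second round with 600 µL of pure MTBE should give about 860 µL, adjusted to leave roughly 100 µL above the interface.

I cannot assume the same benefit on our robot. Tomorrow I will run complete process blanks, look for 74.019 Da spacing, and weigh waiting vials. Then I will validate with the pool.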